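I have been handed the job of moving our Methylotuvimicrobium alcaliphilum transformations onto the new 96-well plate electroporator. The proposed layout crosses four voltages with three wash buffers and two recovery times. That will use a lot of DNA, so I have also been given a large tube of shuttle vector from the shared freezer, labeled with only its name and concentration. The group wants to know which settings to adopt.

Before filling any wells, I need to know which E. coli made that DNA. This recipient can give no colonies with plasmid from a host lacking Dcm, or both Dam and Dcm. Changing the electrodes does nothing to the DNA's methylation, so I could get a completely blank screen and wrongly blame the instrument.

Unless the records show a Dam⁺ Dcm⁺ source, I will put the vector into DH10B and purify enough for the whole project. The evidence for this preference is limited, so the freezer DNA can have a few spare wells at equal mass.

Each plate also needs no-DNA wells and a vector known to replicate, again from DH10B. I will run the layout on three days, rank settings by colonies / (micrograms of DNA × fraction plated), and check representative colonies by PCR.

I should also ask whether we are putting an IncP vector into the wild type. Its native plasmid might hold down every well. If yields stay low, a cured recipient is worth trying, though that idea is borrowed from conjugation.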